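Three days in concentrated calcium phosphate can leave etched tooth enamel covered in disordered crystals, with or without a peptide coating that guides growth. Precipitation from solution probably swamps the coating's influence. Slower growth in artificial saliva reveals it. Diffraction finds the right mineral either way.

My other reading was on smURFP, a protein that needs a pigment to fluoresce. Bacteria induced hard make mostly empty chains, probably by outrunning the pigment supply, yet the preparation still glows. With a tenth of the inducer, most chains are filled.

In both, overdriving spoils the product while an easy test stays positive. Now for my own job.

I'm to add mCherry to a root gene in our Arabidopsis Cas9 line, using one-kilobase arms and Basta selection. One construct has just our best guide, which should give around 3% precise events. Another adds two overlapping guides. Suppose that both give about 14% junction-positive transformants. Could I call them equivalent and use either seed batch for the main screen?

The second construct turns up the input to something that works already, and my readout, like the glow or the diffraction peak, responds to imperfect product too. A junction band shows that one end joined, and says nothing about the other. Equal rates could conceal very unequal numbers of usable plants, and I might commit the screen to the poorer batch. My reading supplies only that pattern, with no mechanism for plants.

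So I couldn't call them equivalent. In this system, extra cassettes on top of an efficient guide can leave cutting and junction rates about level while precise knock-ins drop severalfold. Findings elsewhere are mixed, so I need my own numbers. I'll amplify every junction-positive plant with primers outside both arms, count correct full-length alleles, and apply Fisher's exact test, remembering that a handful of events can't establish equality. Unless three guides prove better, I'll screen the single-cassette batch, sowing enough for 3/p transformants, where p is the precise rate.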